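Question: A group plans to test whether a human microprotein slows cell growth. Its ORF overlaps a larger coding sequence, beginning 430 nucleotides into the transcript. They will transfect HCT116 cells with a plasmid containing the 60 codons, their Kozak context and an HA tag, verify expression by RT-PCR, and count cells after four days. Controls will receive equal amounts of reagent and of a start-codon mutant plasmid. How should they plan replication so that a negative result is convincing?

Model answer: Transfection toxicity is the obvious concern in a growth assay, but both groups receive the same reagent and DNA load, so it is controlled.

The weaker point is that an ORF has been lifted out of a longer message, and its RNA is being accepted as proof of expression. A start codon separated from its native upstream sequence can be bypassed by scanning ribosomes, even when its immediate context is preserved. Transcript is then abundant while protein is undetectable. This behaviour is unexplained and documented for only one gene, so it needs checking and cannot be assumed.

The proposed plasmid drops over 400 upstream nucleotides. If this ORF needs them, neither the test cells nor the controls will make appreciable microprotein from their plasmids, although both will pass RT-PCR. More replicates would only add confidence to the unsupported claim that the protein has no effect on growth.

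Replication should therefore be planned after an expression pilot. Native upstream sequence can promote an internal ORF's expression strongly enough to offset upstream AUGs, so the group should compare the minimal plasmid with one carrying the complete leader and one carrying that leader with its AUGs mutated. They should measure both HA-tagged protein and mRNA in DNA-transfected HCT116 cells. The leader's benefit can be reduced with mRNA transfection and reversed in cell-free translation, so neither is a substitute. They should then choose a construct giving a clear band, remake the start-codon control in that backbone, and confirm that the band disappears. The variation between independent transfections of this pair sets the number of replicates, each of which should include a blot.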